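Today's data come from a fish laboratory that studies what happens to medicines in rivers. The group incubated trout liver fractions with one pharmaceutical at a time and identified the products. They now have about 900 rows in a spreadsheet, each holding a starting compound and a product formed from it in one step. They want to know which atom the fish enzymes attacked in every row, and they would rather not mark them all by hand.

Choose your alignment deliberately, and begin with maximum common substructure, or MCS. Why not grab any atom mapper? Imagine the trout hydroxylating a ketone-containing drug. Your row lists no oxygen donor, so RXNMapper may move the ketone oxygen into the new hydroxyl and report bond changes that never happened. That is probably why it can cost you around twenty percentage points of exact matches and triple your partly correct labels. Don't blame all learned mappers, though, because LocalMapper does about as well as MCS.

The evidence is narrow and the cause unproven, so test the tools on rows you have labelled yourself. Count exact, partial and neighbour-only matches separately, since accepting any overlap can reverse the ranking. In the partial matches, look for old atoms inside new groups.

Next, add chemistry, because we want the atom where the reaction starts. Standardise charges and tautomers, compare heavy-atom counts, and ask whether one molecule contains the other.

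If a larger product contains the parent, mark atoms that gain a neighbour. For carnitine, mark the carboxyl carbon. Catch glutathione beforehand, since bond orders can shift, and mark the atom receiving sulfur.

If the parent contains a smaller product, mark the departing carbon at the cut, or the retained neighbour of a departing heteroatom. Ester hydrolysis takes the carbonyl carbon, or phosphorus or sulfur in inorganic esters.

Call everything else complex. Oxidative dehalogenation takes the halogen-bearing carbon. With identical skeletons, mark changes in hydrogen count or charge. Otherwise, loosen the MCS and mark changed environments, taking both carbons for epoxide hydrolysis and the carbonyl carbon for lactone hydrolysis.

Finally, add symmetry-equivalent atoms and log the rule used. Review complex cases first, and audit about 140 random rows, enough for a five-point margin at 90% accuracy. Leave out multistep changes, simultaneous changes and chiral inversions, and don't carry this ranking over to balanced synthetic reactions.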